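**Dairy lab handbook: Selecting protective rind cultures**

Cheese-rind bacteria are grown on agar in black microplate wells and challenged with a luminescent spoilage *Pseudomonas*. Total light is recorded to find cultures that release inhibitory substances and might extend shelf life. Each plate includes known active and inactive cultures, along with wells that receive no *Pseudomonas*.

1. Add the *Pseudomonas* in broth. In agar, poorly diffusing inhibitors can spare a glowing outer ring that hides an active culture.
2. Read at 24 and 48 hours, so slower producers have time to act.
3. Select only wells at or below the reporter-free mean plus four standard deviations, because competition alone can cause partial dimming.
4. Check that the known cultures score correctly, since this procedure is unproven for this organism.
5. Confirm selections independently, as strong acid or vigorous competition can also darken wells.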